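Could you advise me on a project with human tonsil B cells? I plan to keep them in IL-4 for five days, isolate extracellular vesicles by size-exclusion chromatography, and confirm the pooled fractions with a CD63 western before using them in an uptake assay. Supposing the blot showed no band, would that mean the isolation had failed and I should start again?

Your verdict would rest on one tetraspanin from cells given only IL-4. In seven-day splenic B-cell cultures from Cγ1-Cre CD63-emGFP mice, that stimulus reliably gives CD9 but not CD63 or CD81, while adding LPS makes all three strong. Human cells and column isolation may behave differently, so treat this as a risk to check. An empty CD63 lane alone would not establish failure. Keep the fractions and blot all three markers, non-reduced, beside a known positive sample and an equal volume of identically processed cell-free medium. Choose a marker that clearly exceeds that blank.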